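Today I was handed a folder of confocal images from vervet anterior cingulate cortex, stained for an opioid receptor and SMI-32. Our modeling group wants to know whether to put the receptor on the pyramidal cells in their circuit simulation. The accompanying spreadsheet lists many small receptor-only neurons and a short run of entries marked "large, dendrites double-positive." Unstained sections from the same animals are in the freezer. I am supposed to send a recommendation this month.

The whole recommendation hangs on that short run of entries. I am tempted to pass them along as likely pyramidal, but SMI-32 can also label big multipolar cells that are probably interneurons. A receptor wholly absent from pyramidal neurons could therefore give me this very spreadsheet, and the model would have it acting on the wrong cells. "Large" tells me little, as bigger neurons stain more strongly anyway. I only know of sparse macaque evidence for this, so I need to look for myself.

I will start by seeing whether the plainly pyramidal neurons have any receptor. Then I will follow each listed dendrite home, accepting only a pyramidal soma with a dominant trunk toward the pia. Orphan fragments get no class.

The freezer sections will get neurogranin plus the original receptor antibody under the original conditions. If overlap returns and the shapes fit, I will recommend pyramidal expression. If the big cells are visible, multipolar and neurogranin-negative, I will report probable interneurons. Anything contradictory is unresolved. Until then, I will tell the modelers that the cell type is undetermined.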